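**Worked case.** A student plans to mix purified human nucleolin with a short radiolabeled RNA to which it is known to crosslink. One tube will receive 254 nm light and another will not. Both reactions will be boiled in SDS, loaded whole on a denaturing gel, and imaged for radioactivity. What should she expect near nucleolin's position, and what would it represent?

Noncovalent complexes might seem a concern, but boiling in SDS dissociates them.

The design does attribute the entire difference between two tubes to one product. Such readings run high when other material joins the signal, as when dissolved iron is counted toward the mass of magnetic nanoparticles. In Trizol extractions of cells, UV increases the recovery of free protein along with complexes, so binding claims require pooled, isotope-labeled cells and an RNase-dependent shift.

That error needs a recovery step that can favor one tube. Here there is none, since both reactions are loaded whole, and free nucleolin gives no radioactive signal.

She should expect a band slightly above nucleolin's normal position in the irradiated lane, little or nothing there in the control, and free RNA near the bottom of both. She can run the two tubes as planned and read the UV-dependent band as nucleolin crosslinked to RNA.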